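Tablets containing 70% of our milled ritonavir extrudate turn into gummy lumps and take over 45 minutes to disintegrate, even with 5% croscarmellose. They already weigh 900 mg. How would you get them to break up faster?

I'd replace part of the filler with about 10% sodium chloride. Assuming your carrier is copovidone, the particles are hydrating and fusing into a gel that seals the pores before the croscarmellose can work. Salt suppresses that gelling and leaves channels as it dissolves, whereas more croscarmellose tends to add to the gum.

You have 270 mg to work with. Try 90 mg of finely powdered sodium chloride, 72 mg of crospovidone in place of the croscarmellose, 94 mg of microcrystalline cellulose, 9 mg of colloidal silica and 5 mg of sodium stearyl fumarate. Crospovidone wicks without gelling, and blending the silica with the extrudate first helps keep the particles apart. Leave out lactose or mannitol for now, since insoluble fillers make better spacers.

The next suspect is milling too finely, because fines gel almost instantly. Try a cut of about 250 to 500 µm, with as little as possible below 100 µm. Overcompression also contributes, so use the lowest force that passes friability, starting around 1.2 to 1.7 MPa tensile strength. Coarse extrudate compacts less well, so you may have to compromise between the two.

You can sort this out in an afternoon by pressing the old and new blends with both current and coarse extrudate, then repeating the winner at lower force. Cut a tablet open after five minutes in the medium: a dry core under a sticky skin confirms gel blocking. Test without discs as well, since gummy tablets stick to them.

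If it is still slow, replace the salt with sodium bicarbonate, which adds effervescence in stomach acid. Failing that, dilute to 50% extrudate and give two 630 mg tablets.

Confirm the winner by dissolution and by XRD after humid storage, and pack it with desiccant, since salt and crospovidone can draw in moisture. Ritonavir dispersions can release well by erosion alone, so keep the change only if the release profile is at least as good.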